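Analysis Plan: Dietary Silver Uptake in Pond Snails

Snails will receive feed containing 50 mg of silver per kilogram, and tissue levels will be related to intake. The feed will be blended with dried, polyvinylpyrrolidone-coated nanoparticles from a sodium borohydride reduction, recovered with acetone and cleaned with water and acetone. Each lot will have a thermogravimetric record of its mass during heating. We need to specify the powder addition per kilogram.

Additions will rest on a direct silver assay. Silver particles prepared this way retain sodium borate, which does not burn off, so the thermogravimetric residue will serve only as a maximum. Dosing from it would underfeed silver.

We will screen each lot by X-ray diffraction for the borates tincalconite and borax. Regardless of the outcome, a weighed subsample will be digested in nitric acid and its silver mass fraction determined by plasma emission spectroscopy. Each kilogram of feed will receive a powder mass of 50 mg divided by that fraction.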